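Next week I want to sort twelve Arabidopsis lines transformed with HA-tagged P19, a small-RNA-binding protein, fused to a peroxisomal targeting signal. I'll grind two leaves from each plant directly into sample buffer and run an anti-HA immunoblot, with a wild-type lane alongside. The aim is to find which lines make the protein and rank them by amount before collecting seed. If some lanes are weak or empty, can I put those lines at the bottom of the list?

An HA tag, a small RNA binder and a peroxisomal signal make me pause, because that combination can give a misleading blot. In Arabidopsis, such a fusion can be barely detectable in purified peroxisomes even though it delivers its RNA there. If I were judging import from a faint organelle band, I would compare cargo in peroxisomes from lines with and without the signal before rejecting anything.

But what am I actually loading? Leaves ground straight into sample buffer are total extract, and that is where these fusions remain abundant even when the peroxisomal band is poor. I am also asking only about expression. Whatever accounts for the weak organelle bands, it doesn't stop a whole-leaf blot from showing how much fusion a plant contains.

So I need no gradients or RNA probes for this job. I'll load equal amounts of protein, check transfer with a total protein stain, and use the wild-type lane to identify background bands. I'll rank the lines by their specific band and collect seed from the good expressers.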